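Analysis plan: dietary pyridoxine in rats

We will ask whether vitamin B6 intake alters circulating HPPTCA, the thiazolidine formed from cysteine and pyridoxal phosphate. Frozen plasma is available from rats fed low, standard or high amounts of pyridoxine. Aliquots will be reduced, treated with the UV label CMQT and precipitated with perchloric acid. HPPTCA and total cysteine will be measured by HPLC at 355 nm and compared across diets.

All samples and calibrators will stand for five hours at room temperature between acid addition and centrifugation. They will not be cooled, neutralized or stripped of CMQT during this period, because surplus reagent labels HPPTCA only gradually once the mixture is acidic. Injecting each tube when first prepared would give little signal, while running a fresh batch diet by diet could turn waiting time into an apparent dietary effect. Cysteine is labelled within minutes and cannot show whether HPPTCA has finished.

The interval rests on one laboratory's work and needs confirming in rat plasma. We will inject a pooled preparation every hour and on the following day, extending the wait if the peak is still rising. Study samples will run in random order on the plateau, which should last at least 48 hours.

Calibration will use peak heights from pooled rat plasma spiked with 1–100 µM HPPTCA, less the unspiked signal. Stock will be kept dark at 4 °C for no more than four hours. Only plateau measurements will enter the diet comparison.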